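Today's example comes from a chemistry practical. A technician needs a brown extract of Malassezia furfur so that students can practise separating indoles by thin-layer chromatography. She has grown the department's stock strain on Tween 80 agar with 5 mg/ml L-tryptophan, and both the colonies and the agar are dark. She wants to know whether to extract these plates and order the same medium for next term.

The usual approach is to grow the yeast on Tween 80 agar, whose flaw is that capable producers can look weak at tryptophan doses up to 0.5 mg/ml. Pigment depends on strain, carbon and inorganic sulfur as well as nitrogen. When ranking isolates, we therefore use peptone-free mDixon or a glucose, salts and lipid medium with sulfate, and retest pale ones on the other. Our technician, however, is harvesting from a strain already dark at 5 mg/ml, so there is no paleness to misread. She should extract and reorder as planned.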